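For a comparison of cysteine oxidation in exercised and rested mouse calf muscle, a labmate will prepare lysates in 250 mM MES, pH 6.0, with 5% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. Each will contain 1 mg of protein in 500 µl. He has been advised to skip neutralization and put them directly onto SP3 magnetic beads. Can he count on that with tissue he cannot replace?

Yes, he can. From pH 6.0 MES with SDS and Triton, the beads capture roughly nine-tenths or more of albumin. Mouse cell lysate also binds well, even with 100 mM N-ethylmaleimide, and the workflow handles mouse muscle. Neutralizing would only lengthen the preparation.

Once the lysates are sheared and blocked, he should add each one unadjusted to 5 mg of drained carboxylate beads and mix in 500 µl of absolute ethanol. He should then collect the beads magnetically, wash five times with 80% ethanol and proceed to digestion at pH 7.7.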